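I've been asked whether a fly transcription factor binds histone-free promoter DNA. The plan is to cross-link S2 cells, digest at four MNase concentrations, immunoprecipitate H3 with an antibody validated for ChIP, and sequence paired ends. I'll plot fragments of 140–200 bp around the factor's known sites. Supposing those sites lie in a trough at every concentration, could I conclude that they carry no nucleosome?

The obvious worry is that the factor's own footprint could pass for a nucleosome, but selecting for H3 largely deals with that.

What bothers me more is that a particle must meet a fixed specification before I count it. Criteria drawn from sturdy examples reject delicate ones, so a whole class can seem not to exist. Electrophysiologists meet this with small, fragile tumour immune cells: their proton currents are so tiny that the usual quality requirements would probably throw out many valid recordings.

My specification is length, and my delicate class is fragile nucleosomes. MNase is known to cut these internally even in the lightest digest. They would miss my window at all four concentrations, and I could report binding to bare DNA where histones actually sit. The trough alone would show only a shortage of intact particles.

Plotting all sizes won't rescue them, because intact nucleosomes swamp the few short fragments. I'll take the lightest digest's fragments under 140 bp and normalize them to their own total, as counts per million. I'll look for peaks inside the trough with at least five fragments, which either overlap no ordinary nucleosome or show fourfold more normalized short than mononucleosomal signal. Before calling any fragile, I'll confirm that it fades as MNase rises.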